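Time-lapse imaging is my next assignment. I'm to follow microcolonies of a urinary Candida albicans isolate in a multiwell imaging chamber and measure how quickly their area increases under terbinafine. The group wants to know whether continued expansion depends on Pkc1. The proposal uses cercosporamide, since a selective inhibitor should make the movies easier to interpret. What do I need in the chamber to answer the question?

Above all, I need staurosporine. Selectivity doesn't guarantee that an inhibitor will work beside a given drug. For one clinical C. albicans isolate in YPD, cercosporamide deepens the growth inhibition caused by fluconazole or fenpropimorph and fails to deepen that caused by terbinafine. Staurosporine works with every one of these ergosterol synthesis inhibitors. Genetics in laboratory strains also points to Pkc1, since deletion brings terbinafine hypersensitivity and restoration reverses it. An uneventful cercosporamide movie would thus be poor grounds for excluding the kinase, and a convincing fluconazole movie would vouch only for that other combination.

The disagreement is known from optical density in that isolate, so I need to see how my isolate behaves in my chamber.

1. I'll begin in YPD broth with the working combination of 2 µg/mL terbinafine and 37.5 ng/mL staurosporine, along with each compound alone and vehicle. I'll take OD600 at 48 hours, after incubation at 30°C.

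2. Under the microscope, I'll try each compound singly and settle on doses that allow most of the normal expansion.

3. I'll load one chamber with three pairs of wells, for vehicle, cercosporamide and staurosporine. One well in each pair gets terbinafine, and all get the same starting culture and solvent concentration.

4. Within each pair, I'll divide the expansion rate with terbinafine by the rate without it. An inhibitor enhances the drug if its ratio is below the vehicle ratio. This keeps simple slowing by the inhibitor from counting as sensitization.

5. If only staurosporine enhances, I'll report both outcomes and retain Pkc1 as an explanation. Its broad action on kinases means that the movies can't identify the responsible target, so I'll request PKC1 deletion and restored strains in this background.

I'm booking the microscope for six conditions, with staurosporine as the lead test.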